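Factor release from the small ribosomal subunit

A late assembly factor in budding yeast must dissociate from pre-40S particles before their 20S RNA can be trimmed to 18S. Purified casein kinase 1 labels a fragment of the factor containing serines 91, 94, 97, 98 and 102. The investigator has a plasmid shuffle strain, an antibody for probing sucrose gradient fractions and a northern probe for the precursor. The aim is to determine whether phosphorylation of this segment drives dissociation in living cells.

Construct partial and complete alanine mutants together. Include 91/94/97, whose spacing fits the kinase, the pairs 91/94 and 94/97, and all five sites. Compare growth, particle retention and 20S accumulation with wild type, and pursue the most retained variant.

The five-site mutant alone is unreliable because additional substitutions can erase a release defect, probably by letting the factor detach unphosphorylated. How often this happens is unknown. If the complete mutant is healthier than a partial one, test for a bypass by asking whether it still dissociates after kinase depletion.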